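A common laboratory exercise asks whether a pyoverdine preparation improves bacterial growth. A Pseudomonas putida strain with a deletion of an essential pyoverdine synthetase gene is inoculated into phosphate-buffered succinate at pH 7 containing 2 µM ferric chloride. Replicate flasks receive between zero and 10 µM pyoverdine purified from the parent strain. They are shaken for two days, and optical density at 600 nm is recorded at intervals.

The choice of iron salt can reverse a result when the response being measured is the cells' own pyoverdine synthesis. Low ferric chloride leaves untreated producers strongly induced, and added pyoverdine then seems inhibitory because it delivers iron. Such experiments call for a repressed baseline, which fresh ferrous sulfate can provide.

This strain, however, cannot synthesize pyoverdine, and the measured response is growth. There is no background production to suppress, and iron delivery is the very effect under examination. Ferric chloride is therefore suitable, and the ordinary comparison with untreated flasks is correct.

Subtract the sterile-medium blank from each reading and plot the natural logarithm of optical density against time. The slope of the straight portion is the specific growth rate. Calculate this rate and the final density for every flask, then compare each dose with the zero-dose group, reporting the variation among replicates. Faster or greater growth shows that the preparation benefits the strain in this medium, as expected if the cells can use it to obtain iron.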